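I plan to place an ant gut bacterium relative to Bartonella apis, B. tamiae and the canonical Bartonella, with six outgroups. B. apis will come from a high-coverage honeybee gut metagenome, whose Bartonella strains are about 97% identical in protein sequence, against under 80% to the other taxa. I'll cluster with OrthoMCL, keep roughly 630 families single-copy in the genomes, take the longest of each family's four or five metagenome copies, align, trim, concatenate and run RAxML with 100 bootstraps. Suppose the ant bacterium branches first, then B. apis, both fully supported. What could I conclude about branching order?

Let's imagine that this fully supported tree is wrong and work backwards. Bootstraps measure how consistently the sites favour a tree, so we need an error shared across many genes.

Could picking the longest copy do it? We would be stitching together different strains, which matters if they belong in different places on the tree. But they differ from each other by about 3%, and from everything else by over 20%. They almost certainly form one tight group, so swapping copies mostly alters the B. apis tip. An occasional misassigned copy is unlikely to outweigh roughly 630 families.

A better candidate is model error. If the ant bacterium evolves quickly, or shares the outgroups' amino acid composition, it could be pulled towards the root with full support. Six outgroups and protein sequences reduce that risk, and nothing given suggests an extreme bias. We can check by comparing branch lengths and composition, then rerunning with a site-heterogeneous model.

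So we can conclude that, among the sampled taxa, the ant bacterium is sister to all the Bartonella, and B. apis is sister to B. tamiae plus the canonical species. That places B. apis as a strain group, without resolving relationships within it.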